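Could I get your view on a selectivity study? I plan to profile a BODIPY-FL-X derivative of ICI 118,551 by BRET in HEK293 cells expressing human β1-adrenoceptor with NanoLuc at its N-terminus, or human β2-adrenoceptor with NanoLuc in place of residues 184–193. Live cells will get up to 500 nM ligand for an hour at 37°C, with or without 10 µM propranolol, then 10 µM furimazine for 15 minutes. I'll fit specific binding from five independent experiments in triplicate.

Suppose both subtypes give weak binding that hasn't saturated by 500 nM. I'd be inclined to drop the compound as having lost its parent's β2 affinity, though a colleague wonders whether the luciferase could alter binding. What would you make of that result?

I wouldn't drop the compound, because your β2 construct probably can't bind even the parent normally. An N-terminal NanoLuc, as on your β1, sits away from the pocket and is generally well tolerated. But β2 residues 184–193 lie in extracellular loop 2. Replacing them removes Cys191, which forms the conserved disulfide to Cys106, the Cys184–Cys190 disulfide, and Phe193 at the pocket entrance. Poor folding or weak binding would be expected however good your ligand is.

Weak β1 binding is believable and fits the parent's selectivity. Remake β2 with N-terminal NanoLuc and an intact loop, confirm that it binds an established fluorescent antagonist, and repeat the saturation experiment.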